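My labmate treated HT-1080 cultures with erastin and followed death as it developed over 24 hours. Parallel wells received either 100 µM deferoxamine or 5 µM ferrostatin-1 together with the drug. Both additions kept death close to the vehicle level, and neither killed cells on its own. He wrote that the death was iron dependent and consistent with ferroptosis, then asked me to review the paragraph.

Keep the conclusion and report the deferoxamine experiment as it stands. This chelator becomes misleading chiefly when ferroptosis is set off abruptly, as with light-driven GPX4 degradation in selected cells. Because it crosses membranes poorly, it may then protect neighbors while the triggered cells die, despite hours of pretreatment. That situation calls for a permeable chelator, such as 100 µM 2,2′-bipyridyl, and separate scoring of the two populations.

Here, erastin acted on the whole culture over a day. Deferoxamine often blocks this slower, drug-induced death, which allows time for uptake by endocytosis. It also protected essentially the entire culture, so there is no failed rescue to explain. Protection by ferrostatin-1 adds independent support for ferroptosis.

He can go ahead with the usual analysis, plotting percent death over time for each treatment and comparing areas under the curves across independent repeats. Experience with these chelators varies between labs, so he should check that protection holds in each repeat and confine his claim to this cell line and trigger.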